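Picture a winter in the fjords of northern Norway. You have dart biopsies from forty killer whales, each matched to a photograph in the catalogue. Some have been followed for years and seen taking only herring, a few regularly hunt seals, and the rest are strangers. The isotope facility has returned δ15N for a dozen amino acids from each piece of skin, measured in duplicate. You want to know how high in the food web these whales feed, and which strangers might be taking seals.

Use proline and phenylalanine, and test them on your familiar whales before trusting them on the strangers. The customary glutamic acid equation puts killer whales about two levels too low, because Glu − Phe widens less per step than it assumes.

Begin by discarding small peaks, cutting where duplicates start to diverge. Then calculate each animal's trophic position:

TP = 1 + (Pro − Phe − 3.1)/4.5

Here 3.1‰ is the offset in primary producers and 4.5‰ is the enrichment per step.

Now comes the step that matters most. Whales with documented diets should land near one plus the diet-weighted mean TP of their prey. If they miss badly, do not rely on the estimates. The formula is plausible for Norwegian killer whale skin, but it lacks support from controlled feeding, other labs' results are mixed, and it can misrank species. Recheck every new species, tissue and population.

Next, attach an uncertainty, using your analytical standard deviations, sPro and sPhe:

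SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5

Expect about one and a half levels at TP 4. Much of that error is shared within one population and tissue, so keep your comparisons there. Give every whale the same enrichment factor, then try 5.5‰ as a sensitivity test only, since it was fitted to fish-eaters after the fact.

What if some whales have high phenylalanine? Diet itself may raise it. Regress Phe + Lys against bulk δ13C and δ15N. Strong relationships suggest different baselines, while weak ones among whales sharing waters favor trophic enrichment.

Finally, neither TP nor threonine dependably reveals occasional seal meals. Cluster untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser, using Euclidean distance and complete linkage, and label the clusters from your familiar whales. Expect some misassignments, and remember that skin records only recent months.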